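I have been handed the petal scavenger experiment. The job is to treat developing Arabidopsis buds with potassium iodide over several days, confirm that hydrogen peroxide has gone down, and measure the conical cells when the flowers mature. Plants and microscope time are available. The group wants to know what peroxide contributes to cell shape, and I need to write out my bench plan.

My first instinct is to stain only for H2O2, since it lies downstream of superoxide. But H2O2 seems to hold superoxide in check, and repeated iodide makes mature petals brighter with a superoxide dye. I would be shifting the balance between two species while watching just one. That observation rests on images, and other labs have mixed findings, so I need to check it at my own dose and schedule.

First, I will give five daily doses from stage 7, using mock, 1 mM KI, or 5 mM n-propyl gallate as a control that should lower superoxide.

Next, I will collect at stage 14, when both signals normally peak, and split sibling petals between stains made in 50 mM phosphate buffer, pH 7.4. One half gets 30 minutes in 40 µM dihydroethidium (DHE), read at 520–600 nm under 514 nm excitation. The other gets 30 minutes in 10 µM CM-H2DCFDA and three buffer washes, read at 500–570 nm under 488 nm excitation.

At the microscope, KI petals go first for DHE, because a gain chosen on mock could saturate them. Mock goes first for CM-H2DCFDA. After checking the remaining groups, I will leave the settings alone. I will stay in the middle of the adaxial blade, since the flat basal cells lack the developmental rise.

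Then I will calculate (treated − background)/(mock − background) for each dye. With KI, I expect DHE above one and CM-H2DCFDA below one. Imperfect dye specificity means these are only relative readings.

If both move, I will report both, and I cannot pin wider tips on either alone. I could then blend propyl gallate into the KI until DHE matches mock and see whether the widening remains. That idea is untested, and too much would widen tips by itself.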